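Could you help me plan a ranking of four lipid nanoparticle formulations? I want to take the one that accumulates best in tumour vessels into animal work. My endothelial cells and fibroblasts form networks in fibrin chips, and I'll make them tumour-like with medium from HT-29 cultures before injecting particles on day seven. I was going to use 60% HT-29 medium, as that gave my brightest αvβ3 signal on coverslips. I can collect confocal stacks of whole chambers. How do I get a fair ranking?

Secure flow first, or your ranking will reflect which chips happened to stay open. Although 60% boosts the marker, anything from half upwards risks deformed, poorly perfused vessels. Switch to roughly 33%, starting at hour 48. Cut supplemental VEGF and FGF at hour 24, the timing that dose works with, but pilot keeping them too, since unconditioned networks can perfuse that way.

The evidence behind 33% is thin, so try lower strengths as well. Settle on one that gives tortuous vessels which dextran consistently crosses on day seven, and then compare your formulations.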